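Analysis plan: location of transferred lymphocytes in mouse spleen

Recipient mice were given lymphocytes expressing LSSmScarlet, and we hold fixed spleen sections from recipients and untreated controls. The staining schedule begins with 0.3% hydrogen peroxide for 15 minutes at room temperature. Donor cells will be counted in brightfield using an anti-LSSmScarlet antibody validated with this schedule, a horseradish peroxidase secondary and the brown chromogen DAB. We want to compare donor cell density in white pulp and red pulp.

Staining will go ahead as scheduled, with the peroxide step included. That treatment is a problem when cells are identified by the native fluorescence of LSSmScarlet, which even 0.3% peroxide can eliminate. Here they are identified by an antibody and a brown deposit, so the protein does not need to fluoresce. Only its epitope must survive, and the antibody has already been validated under these conditions. The block is also useful, because spleen is rich in blood cells whose peroxidase activity would deposit DAB.

After the block, sections will be washed, incubated in normal serum, and taken through the primary antibody, the secondary and DAB, with the same development time throughout. Each run will include spleen from an untreated mouse and a section without primary antibody as routine specificity controls.

An observer working from coded slides will outline the white and red pulp and count stained cells in each. Density will be the count divided by the outlined area. We will compare the compartments within each animal, treating the mouse as the unit of replication.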